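Seeing similar branching in fly neurons that carry a synaptic blocker and in those carrying its inactivated form, a hasty reader would conclude that the blocker does nothing. Yet the inactivated form can nudge branching the same way, possibly because it retains some activity. Only flies carrying neither would reveal that both groups had moved.

We remind users in every field that a small difference can mean that the control has responded too.

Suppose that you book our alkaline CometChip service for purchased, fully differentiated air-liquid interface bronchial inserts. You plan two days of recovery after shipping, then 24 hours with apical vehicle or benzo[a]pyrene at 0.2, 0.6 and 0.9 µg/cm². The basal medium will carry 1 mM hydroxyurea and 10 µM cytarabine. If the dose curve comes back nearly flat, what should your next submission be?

Your zero-dose inserts resemble the control flies: they count as a baseline but carry something active. The inhibitors that convert adduct repair into visible breaks can raise breaks without any test compound. This lifts the bottom of the curve and invites a false negative. Omitting them is no cure, since the adducts may then go unseen.

Differentiated bronchial tissue tolerates less of these inhibitors than monolayers do, although the reason is unknown, and your concentrations raise its background. Please send us a pilot at 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea, with cytarabine at one hundredth of each concentration. Pair vehicle with 0.6 µg/cm² at every level, because your lowest dose may give no signal. We will look for a clear response over healthy controls that stay at or below 20–30% tail DNA, most likely at 0.25 mM hydroxyurea and 2.5 µM cytarabine.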